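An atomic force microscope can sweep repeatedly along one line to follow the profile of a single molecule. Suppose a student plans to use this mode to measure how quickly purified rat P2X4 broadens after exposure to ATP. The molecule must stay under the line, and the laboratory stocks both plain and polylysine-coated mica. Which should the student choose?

A support for kinetic work must be judged by the response it allows as well as by its grip. On polylysine at pH 8.0, with ordinary ATP addition, P2X4 can require high doses and minutes to change shape. Sampling faster does not remove that delay.

A response within seconds is obtained with a different preparation, whose advantage may owe something to buffer and delivery as well as to the support. Soak plain mica for 30 minutes at room temperature in 1 M KCl with 10 mM Tris-HCl, pH 8.0. Adsorb and scan the protein in calcium-free 25 mM Tris-HCl, pH 7.4, containing 137 mM NaCl and 2.7 mM KCl. Supply 200 µM caged ATP, take a baseline, and release the ATP with UV during acquisition. Include a UV-only run.

The price is that many particles move, and a molecule sliding off a scan line can mimic a change in profile. Check its position in full images before and after each trace. Choose plain mica, and if too few molecules stay on the line, switch to full frames at two per second.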